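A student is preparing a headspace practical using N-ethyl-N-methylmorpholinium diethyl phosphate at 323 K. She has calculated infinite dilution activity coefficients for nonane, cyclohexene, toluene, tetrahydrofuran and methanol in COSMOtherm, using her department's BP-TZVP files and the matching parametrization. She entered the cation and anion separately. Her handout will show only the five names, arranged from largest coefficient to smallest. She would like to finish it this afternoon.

**Question 1. When would the choice of calculation level need close attention in this liquid?**

It would matter if someone needed the sizes of the coefficients, for example to tabulate them or calculate a solvent flow. For hydrocarbons in diethyl phosphate liquids, the inexpensive BP-SVP-AM1 level is usually nearest to experiment, although low. BP-TZVP falls further short, and BP-TZVPD-FINE overshoots alkanes by around an order of magnitude while doing well for alcohols, ketones and ethers. Someone needing absolute values should therefore compare all three levels with measurements, one solute family at a time.

**Question 2. Does this student need to repeat her calculations at other levels?**

She does not, because her handout contains only an ordered list of chemically diverse solutes. Their coefficients span a very wide range, from an alkane that the liquid accommodates poorly to an alcohol that hydrogen bonds strongly with the anion. All three levels generally capture such an order, even when their absolute values are far off. The bias in magnitude never reaches her handout, so the department's usual BP-TZVP setup is suitable.

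**Question 3. How should she finish the job?**

She should confirm that all five calculations ended normally and refer to the same liquid at 323 K. She then sorts the results from largest to smallest, using either γ∞ or ln γ∞, since both give the same sequence. Converting from separate ions to the ion-pair basis would halve every coefficient and move no name, so it makes no difference here. Finally, she copies out the names and labels the list as an order predicted by COSMO-RS at the BP-TZVP level. Agreement with experiment varies among laboratories, and she can check her list against the coefficients that the class obtains during the practical. The handout can go out this afternoon.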